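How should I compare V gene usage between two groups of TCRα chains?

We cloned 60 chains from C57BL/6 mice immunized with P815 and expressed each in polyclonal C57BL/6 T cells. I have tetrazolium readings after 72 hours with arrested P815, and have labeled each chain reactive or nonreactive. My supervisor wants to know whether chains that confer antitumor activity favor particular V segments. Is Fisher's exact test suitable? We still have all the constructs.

**Accepted answer:** Fisher's test is reasonable, but fix the labels first. Your nonreactive group may hold about as many P815 killers as your reactive group. Killing can occur without detectable proliferation, possibly because tumors give little costimulation. Your comparison could therefore hide a real association or find one that only concerns growth.

Repeat the screen with two stimulators side by side: P815 and mitomycin-treated DBA/2 splenocytes, which are also H-2d. Use a C57BL/6 tumor and C57BL/6 splenocytes as their respective controls. Within each assay, use ANOVA with Tukey's correction to ask whether a chain exceeds both its own backgrounds and the allogeneic responses of untransduced and vector-only cells.

A pass in either assay earns a killing test. Label a chain active if it kills P815 significantly above control T cells while sparing the syngeneic tumor, and compare V segments using those labels.

The size of the loss is poorly established, so count your splenocyte-only killers to see what you had missed. Also test double negatives for killing before treating them as inactive.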